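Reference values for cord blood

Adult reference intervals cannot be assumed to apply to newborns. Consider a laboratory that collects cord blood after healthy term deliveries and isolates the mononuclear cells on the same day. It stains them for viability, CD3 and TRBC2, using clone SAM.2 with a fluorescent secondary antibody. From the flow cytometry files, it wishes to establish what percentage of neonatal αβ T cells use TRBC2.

Anti-TRBC2 clones differ, and SAM.2 can leave dim cells uncounted, even after normalization to single positives. Performance varies between laboratories, so validate yours by co-staining with directly conjugated anti-TRBC1 (JOVI.1), which the secondary must not bind. Healthy live CD3+TCRγδ− singlets should form two distinct clusters with at most about 3% double negatives. Then count TRBC2+ cells against that whole gate.

Failing this, report the TRBC1-negative percentage as inferred TRBC2, but only for healthy, resting cells with two clean peaks. Patients need both stains, since tumors may lack both chains and TRBC1 alone can show spurious dim subsets.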